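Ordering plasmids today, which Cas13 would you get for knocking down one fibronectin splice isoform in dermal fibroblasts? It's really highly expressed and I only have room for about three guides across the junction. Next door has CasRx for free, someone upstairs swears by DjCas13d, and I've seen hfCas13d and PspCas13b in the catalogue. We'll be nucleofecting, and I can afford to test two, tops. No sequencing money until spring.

I'd order hfCas13d and borrow DjCas13d. Very abundant targets like fibronectin are where CasRx causes the most collateral damage. hfCas13d is cleaner but sometimes weaker, so DjCas13d is a useful, though probably dirtier, hedge with so few guides. I'd skip PspCas13b.

Get each enzyme's matching guide backbone, and test all three guides, roughly centred on the junction, plus a non-targeting control. If your isoform includes EDA or EDB, you can also target anywhere within that exon.

At 48 to 72 hours, run qPCR for both isoforms and check cell counts and a cotransfected fluorescent reporter. Among combinations that lower only your isoform comparably, pick the one retaining most reporter relative to its own non-targeting control. Don't rank or reject on rRNA integrity: DjCas13d can disturb many genes with rRNA intact, while hfCas13d occasionally fragments it. The reporter is less proven with endogenous targets, so confirm by sequencing in spring. Replate before checking protein, because deposited fibronectin lingers.

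If neither works, try a junction siRNA or a splice-switching oligo.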